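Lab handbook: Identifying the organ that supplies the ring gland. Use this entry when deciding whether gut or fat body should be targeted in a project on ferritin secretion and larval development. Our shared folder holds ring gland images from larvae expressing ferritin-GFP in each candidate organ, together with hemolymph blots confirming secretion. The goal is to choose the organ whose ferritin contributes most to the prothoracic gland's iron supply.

1. Do not eliminate an organ because the gland looks dark. A few tags mark thousands of iron atoms, and tagging may hamper entry, so delivery can go unseen.
2. Dissect recipient brain-ring gland complexes from larvae with gland-specific AGBE knockdown. This is the essential choice, because these glands are iron-starved yet have working vesicle transport.
3. Culture them for 24–48 hours in Schneider's medium, with and without hemolymph from iron-fed donors. Fading red fluorescence together with lower Alas transcript indicates that usable iron arrived. Quantitative PCR catches partial effects.
4. Test chelator-fed donors, verified transferrin-1 knockdown donors, and free ferric ammonium citrate. Only the iron-fed transferrin knockdown donors should still rescue if ferritin is responsible.
5. Once those checks pass, compare hemolymph from donors with ferritin knocked down in each organ. Pursue the organ whose knockdown weakens rescue most, since this comparison follows iron delivery.
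6. Add purified loaded ferritin back to see whether rescue returns. Keep the assignment tentative, because the assay is indirect and knockdown may alter other circulating carriers.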